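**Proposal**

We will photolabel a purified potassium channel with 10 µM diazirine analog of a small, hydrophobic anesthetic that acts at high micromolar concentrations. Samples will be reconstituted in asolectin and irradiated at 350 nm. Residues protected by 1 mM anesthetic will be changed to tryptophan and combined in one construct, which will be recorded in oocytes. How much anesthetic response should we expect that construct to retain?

**Review**

Candidates reach the functional experiment only by clearing a single hurdle. Wherever some true cases cannot clear it, the final list is short in a systematic way. In crude algal lipid droplets, for example, a genuine coat protein can fail an enrichment cutoff, possibly because contaminants dilute it and shed protein enters the controls.

Your hurdle is protection, so the construct may retain a substantial response through an omitted pocket. You might misread that as an effect on the bilayer. I cannot predict its size, since the evidence for missed sites comes from one channel.

A real site can remain labeled despite your 100-fold excess, perhaps because the analog binds more strongly or there is room for both. Please use protection to raise priority and treat its absence as unresolved. Add a 3, 10, 30 and 100 µM series, keeping reproducible sites that label early and saturate. Dock both compounds in the drug-stabilized conformation and mutate the pocket lining, which may be one or two helical turns from the adduct. Measure baseline gating too. If a response remains, turn to the unprotected sites with structural support.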